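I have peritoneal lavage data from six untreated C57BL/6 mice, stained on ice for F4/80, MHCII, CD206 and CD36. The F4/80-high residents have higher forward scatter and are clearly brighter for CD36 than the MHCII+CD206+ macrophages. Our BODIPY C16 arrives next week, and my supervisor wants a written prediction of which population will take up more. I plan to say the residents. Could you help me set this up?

Predict the MHCII+CD206+ cells. In the naive peritoneum, size and cold CD36 staining rank these subsets backwards for fatty acid uptake. MHCII-high macrophages gain surface CD36 within 20 minutes at 37 °C, possibly from an internal pool, so your stain can understate what is available during the assay.

While you wait, fix and permeabilize some cells and stain for two hours at 4 °C with Fc block. Expect more CPT1A and SDHA in the small subset, and more ACC1 and G6PD in residents. Check Cd36 and Pparg in any available transcript data too. When enzymes and transcripts agree against the surface stain, follow them.

Once the probe arrives, give cells 5 µM for 20 minutes at 37 °C in RPMI with 0.5 mM BSA, and measure the gap between subsets within each mouse. Alongside, stain CD36 on cold and equally warmed aliquots. Subtract background and divide warm by cold intensity for each subset. A ratio above one suggests that the cold stain understated availability, although attributing uptake to CD36 requires blockade or deletion.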